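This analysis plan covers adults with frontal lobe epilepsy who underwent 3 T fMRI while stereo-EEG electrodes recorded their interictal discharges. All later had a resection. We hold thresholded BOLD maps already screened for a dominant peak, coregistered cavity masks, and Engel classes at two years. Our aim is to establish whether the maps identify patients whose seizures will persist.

We will predict poor outcome only where no significant cluster was resected. A spared peak alone is insufficient, because signal loss around contacts may demote the crucial activation, and removing a weaker cluster often accompanies good outcome. Fisher's exact test will compare maps with no cluster resected against maps with the dominant peak resected, on Engel I–II versus III–IV. Intermediate maps will be tabulated as indeterminate. Because evidence is limited and centres disagree, we will check in a sensitivity analysis whether pooling them lowers our negative predictive value.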